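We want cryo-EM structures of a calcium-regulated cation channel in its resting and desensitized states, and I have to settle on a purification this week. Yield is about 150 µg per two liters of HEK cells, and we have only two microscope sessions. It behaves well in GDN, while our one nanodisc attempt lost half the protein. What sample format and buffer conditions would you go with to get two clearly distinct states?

I'd stay in GDN and split one calcium-free preparation just before freezing. Your yield should give about ten grids, and a shared batch makes differences easier to attribute to calcium.

1. Run size exclusion in 20 mM HEPES pH 7.5, 150 mM NaCl, 0.01 to 0.02% GDN and 0.5 mM EGTA. Keep calcium out from lysis onward, since desensitization may not reverse.
2. Concentrate to 3 to 4 mg/mL with a 100 kDa cutoff, and freeze grids that day.
3. For the resting state, raise EGTA to 2 to 5 mM. Blotting paper can leach calcium, so use prewashed or low-calcium paper.
4. For the desensitized state, add calcium to about 1 mM free, plus any required agonist at saturation. Use a pH-adjusted stock, because calcium binding to EGTA releases protons. Incubate for at least ten decay time constants at your recording temperature, typically 5 to 10 minutes.
5. Apply 3 µL to R1.2/1.3 gold grids, and screen beforehand if possible.

Collect both conditions in the first session, reserving the second for the weaker dataset. Classify without symmetry too, as subunits may differ.

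If particles are scarce, graphene oxide or thin carbon works at around 0.1 to 0.3 mg/mL. Revisit nanodiscs only if the two maps look alike or gating requires lipids. Recovering half is actually normal for that step.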